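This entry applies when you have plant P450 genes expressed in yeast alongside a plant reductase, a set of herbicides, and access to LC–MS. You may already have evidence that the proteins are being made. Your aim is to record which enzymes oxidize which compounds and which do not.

1. Test nicosulfuron first in microsomes with 1 mM NADPH, because intact yeast can hide its oxidation.
2. Validate each format with an enzyme known to oxidize that same herbicide, because success with one compound does not transfer to another.
3. Treat unvalidated microsomal negatives as open, even with confirmed expression. Pinoxaden and clodinafop sometimes yield products only in cells.
4. Before recording those enzymes as inactive, feed induced cultures the herbicide for 24 hours. Compare their supernatants with those of identically fed empty-vector yeast by LC–MS to exclude background.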